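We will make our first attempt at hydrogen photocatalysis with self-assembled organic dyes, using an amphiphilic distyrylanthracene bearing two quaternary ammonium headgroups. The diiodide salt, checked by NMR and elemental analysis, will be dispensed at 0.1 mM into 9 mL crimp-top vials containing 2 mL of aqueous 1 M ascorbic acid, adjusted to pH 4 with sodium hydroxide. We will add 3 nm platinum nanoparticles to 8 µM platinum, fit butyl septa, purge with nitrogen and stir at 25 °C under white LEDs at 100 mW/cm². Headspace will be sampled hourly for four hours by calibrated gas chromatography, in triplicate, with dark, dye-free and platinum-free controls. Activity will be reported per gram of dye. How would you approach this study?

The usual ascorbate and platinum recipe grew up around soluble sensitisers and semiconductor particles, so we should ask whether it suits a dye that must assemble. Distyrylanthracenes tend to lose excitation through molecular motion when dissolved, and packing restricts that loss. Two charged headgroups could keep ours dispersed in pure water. Do we have any evidence that it behaves differently in our donor solution? NMR and elemental analysis describe only the starting salt. High ionic strength might encourage packing, but the dye brings just 0.2 mM iodide into hundreds of millimolar ascorbate, so its counterion will probably change as well. Theory alone does not tell us how soluble the result will be.

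What the few experiments so far on these cationic dyes indicate is that anion identity outweighs ionic strength. In molar ascorbate this one dissolves, emits weakly and makes essentially no hydrogen. It needs an excess of a charge-diffuse anion to pair with its headgroups and build the aggregate. Iodide does this, and despite its reputation as a platinum poison, it permits hydrogen evolution here. Without it, we could discard a working photocatalyst after testing only its inactive form.

We should first titrate sodium iodide into the dye in the actual pH 4 ascorbate, starting from none and watching for fluorescence to rise and level off as particles appear. We should then run the photocatalysis and its controls at that plateau, probably near 25 mM iodide, using freshly formed aggregates that have not been annealed.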